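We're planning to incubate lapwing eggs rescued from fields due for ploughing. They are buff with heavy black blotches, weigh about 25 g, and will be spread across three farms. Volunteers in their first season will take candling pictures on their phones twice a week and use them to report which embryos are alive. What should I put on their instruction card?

Whatever you choose must be readable through camouflage and then through a phone camera. Small features tend to vanish along that route, and beginners take their disappearance at face value. A card copied from a poultry guide would send them hunting for vessels, and I suspect that they would report healthy lapwings as dead. Crested ibis photographs carry that risk, probably because markings and image quality obscure the vessels.

What works best in ibis is the edge of the air cell, so try this: "Light the blunt end and find the bright space. A sharp edge suggests alive. A fuzzy edge suggests dead or infertile. Retake poor pictures. Seeing no veins does not mean death."

Treat the card as provisional for lapwings. Young living eggs can look fuzzy too, so use pictures of those that hatch to find the age from which the edge can be trusted, and discard nothing until an experienced person has candled it.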